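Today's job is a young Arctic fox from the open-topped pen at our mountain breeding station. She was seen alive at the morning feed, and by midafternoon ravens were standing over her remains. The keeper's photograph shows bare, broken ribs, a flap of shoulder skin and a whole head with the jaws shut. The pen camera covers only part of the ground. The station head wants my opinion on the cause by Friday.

Those shut jaws matter most. If she bit an eagle, feathers could still be inside, even with the fatal wounds eaten, and they are less likely to have drifted in afterward. I'll look before shifting her head, then photograph and collect any for identification. Eagle feathers would justify "probable eagle kill" if nothing suggests another attacker; none would prove nothing. For firmer evidence, I'll search under the nape and shoulder skin for talon holes with hemorrhage. Her whole skull doesn't exclude an eagle, and feeding eagles break through ribs. Few cases support these signs, so I'll review the footage too.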